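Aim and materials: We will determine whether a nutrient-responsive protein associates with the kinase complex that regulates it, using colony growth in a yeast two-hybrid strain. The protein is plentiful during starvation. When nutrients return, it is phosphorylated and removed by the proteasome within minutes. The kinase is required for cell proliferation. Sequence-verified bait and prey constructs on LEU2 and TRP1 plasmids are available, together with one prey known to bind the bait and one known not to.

Rationale: Assay medium supplies the nutrients that eliminate the prey, so a negative on ordinary agar would be uninformative. The primary analysis will therefore use plates containing the proteasome inhibitor MG-132, on which even phosphorylated prey can accumulate and a standard reporter strain can still form colonies. We will not begin with a kinase inhibitor. An effective dose could arrest the growth we measure, a tolerable dose might let destruction continue, and either would disturb the bait.

Procedure:

1. We will autoclave three synthetic dextrose agars: −Leu/−Trp, −Leu/−Trp/−His and −Leu/−Trp/−Ade. The reporters will be selected separately so that weak activation is not lost.
2. Once the agar reaches about 55°C, each liter will receive 5 mL of 15 mM MG-132 (7.1 mg/mL in DMSO) and 0.3 mL of 10% SDS. Final concentrations will be 75 µM MG-132, 0.5% DMSO and 0.003% SDS. The detergent is required because yeast otherwise admits little drug.
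3. A parallel set will receive DMSO and SDS alone.
4. The test pair and both controls will be adjusted to an OD600 of 1, diluted in tenfold steps, spotted on every plate and incubated for three days at 30°C.

Decision rules: A positive requires more growth than the negative control on the same selective plate, with similar growth on −Leu/−Trp. Dependence on MG-132 will be reported as consistent with turnover having concealed binding. Because many proteins are stabilized, positives will proceed to an in vitro binding assay. A negative will be accepted only if immunoblotting shows that treatment increased the prey. If controls grow poorly with the drug but well without it, we will reduce the dose.

Limitations: These concentrations are unoptimized and have only narrow, qualitative support. The treatment is not expected to correct vacuolar degradation, weak expression or an unsuitable fusion orientation.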